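Because biological functions lean on shared machinery, disabling one can disable others and exaggerate the need for it.

Deleting a Legionella adaptor should stop export of only the proteins that use it. But as growth ends, the mutant also destroys a central secretion component, and unrelated cargo appears to need the adaptor.

Stripping aromatic residues from flexible parts of TDP43 should only stop that protein forming droplets. It also removes two tryptophans that separately aid RNA splicing, so splicing appears to need droplets.

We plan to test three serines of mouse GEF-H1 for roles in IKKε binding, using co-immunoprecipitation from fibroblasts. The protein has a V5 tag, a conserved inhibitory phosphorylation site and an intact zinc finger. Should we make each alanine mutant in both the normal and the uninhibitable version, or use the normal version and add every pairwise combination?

Again a failure will be blamed on the targeted function, whatever else has changed.

| Alteration | Intended loss | Extra effect |
|---|---|---|
| Adaptor deletion | Cargo assistance | Secretion machine degraded |
| Aromatic replacement | Droplets | Splicing support removed |
| Serine to alanine | One contact | Possibly more inhibition |

In human GEF-H1, S399A eliminates detectable IKKε binding by increasing phosphorylation at faraway S886. In mouse this is only a suspicion, but it would put false contacts on the map.

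Choose the first design. Confirm the mouse site's number, and prepare eight constructs: wild type, the inhibitory-site alanine mutant, and all three candidates on each. Quantify partner and inhibitory phosphorylation relative to precipitated bait, comparing each mutant with its parent. A serine acting through this switch should show higher phosphorylation when mutated alone, and restored binding when the site is unphosphorylatable.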